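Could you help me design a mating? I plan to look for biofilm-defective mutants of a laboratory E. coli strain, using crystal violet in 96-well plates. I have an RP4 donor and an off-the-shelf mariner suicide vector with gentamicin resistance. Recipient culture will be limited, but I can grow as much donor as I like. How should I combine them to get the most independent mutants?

Your unlimited donor supply is what catches my attention. When one component is cheap, we tend to flood the process with it, although yield often peaks at a moderate dose and then declines as damage accumulates. DNA origami behaves this way: a little sulfur modification protects it from nucleases, while a lot makes it misfold, possibly by weakening base pairing.

For you, the tempting component is the donor and the vulnerable material is your scarce recipient. Flooding the filter could shrink the collection and leave biofilm genes unrepresented.

Specifically, ordinary suicide vectors lack RP4's entry exclusion. A recipient that has taken up the vector remains open to further mating, and repeated engagement can kill it. Clone the exclusion gene trbK into the transposon, behind a promoter and ribosome-binding site active in your strain, so that recipients make their own protection.

Try the old and new vectors at 1:1 and 10:1, in triplicate, with fixed recipient input and mating time. Include a donor-free filter to measure survival, and keep whichever condition yields the most mutants. If losses persist with trbK, use fewer donors or mate for less time.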